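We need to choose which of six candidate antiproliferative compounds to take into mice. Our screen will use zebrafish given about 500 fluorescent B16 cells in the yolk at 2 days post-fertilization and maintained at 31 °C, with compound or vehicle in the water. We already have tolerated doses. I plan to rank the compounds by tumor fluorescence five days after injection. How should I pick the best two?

First establish when and where your vehicle controls grow, because the ranking depends on it. Untreated B16 can gain roughly two thirds in three days and then lose burden abruptly. Dexamethasone blocks that loss, hinting at host immunity. On day 5, a useful compound that also suppresses immunity could therefore look worse than vehicle.

Yolk behavior is inconsistent between laboratories, and some grafts never expand there. Pilot vehicle-treated fish with yolk and perivitelline injections, image daily, and choose a site with clear growth. Define burden B as area × mean intensity over all tumor sites, validated against known cell numbers.

If controls peak, fix that day before screening and keep imaging daily. Rank compounds by B(control peak day)/B(0) relative to vehicle. List B(final)/B(control peak day) separately as persistence, and investigate any control drop with dexamethasone versus vehicle. If controls grow throughout, rank by B(final)/B(0). Advance the two compounds that most reproducibly reduce growth while leaving the larvae healthy.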